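A quick look at the protein HCF-1 might persuade you that cutting it promotes its decoration with sugars. One enzyme does both jobs, and mutating the cut site reduces both. Yet delete the site, and sugar attachment is nearly normal. The uncuttable site still grips the enzyme, and probably traps it. In general, a part that has lost one ability can act through those it keeps. Now carry that thought to neurons.

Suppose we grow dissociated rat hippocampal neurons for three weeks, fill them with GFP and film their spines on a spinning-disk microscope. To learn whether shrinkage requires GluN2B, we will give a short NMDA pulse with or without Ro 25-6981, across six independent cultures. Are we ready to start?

Once again something is disabled but left in place, free to interact. The site could bind without being cut, and this receptor can bind agonist while conducting poorly. The error, however, probably runs the other way. In young mouse slices, agonist binding to GluN2B triggers shrinkage even with the current halved by this allosteric drug. If cultures agree, we would overlook a real requirement.

We should therefore prevent the binding itself. Use conantokin-G, a competitor at the GluN2B glutamate site, starting at 2 µM from 40 minutes before recording until imaging ends. Because cultures may differ from slices, also try the pore blocker MK-801, which should spare shrinkage if ion flow is unnecessary here too.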